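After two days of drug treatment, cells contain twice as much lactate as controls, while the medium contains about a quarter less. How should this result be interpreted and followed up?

The likeliest explanation for the build-up is impaired lactate export, since lower production alone would usually reduce lactate both inside and outside. The drug could inhibit MCT1 or MCT4 directly, or reduce their surface expression or that of their chaperone CD147. The intracellular pool is normally far too small to hold the lactate missing from the medium, so net production per well has probably fallen too. That needn't mean export is limiting. Retained lactate slows glycolysis in some cells, but in others it steepens the gradient enough to restore efflux. A small fall in intracellular pH can also slow glycolysis directly.

First check normalisation, because a quarter fewer cells could explain the medium result, and larger cells contain more lactate. Subtract cell-free medium values, divide release by the average viable cell number over the interval, and express intracellular lactate per cell volume or protein. Lactate escapes during washing, so use an identical ice-cold rinse lasting seconds, then extract immediately in cold 80% methanol.

If the difference holds, I would follow up in this order:

- Measure both pools in fresh medium after about 15 minutes and 1, 6 and 24 hours of treatment. Accumulation within minutes suggests direct inhibition, whereas a delay favours altered expression or metabolism. Include AZD3965 at 100 nM as a positive control for accumulation if the cells have MCT1 and little MCT4.
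- Test transport directly, using labelled lactate uptake or the initial acidification of BCECF-loaded cells given 10 to 20 mM lactate. A slower rate is your most direct evidence for a transport defect.
- Track intracellular and medium pH across doses. Sustained output falling in proportion to transport at constant intracellular pH supports export limitation. If the cells acidify, see whether matching that with acidic, drug-free medium reproduces the drop.
- If the effect is delayed, measure total and surface MCT1, MCT4 and CD147, since a blot alone misses trafficking defects.
- Measure glucose and oxygen consumption. An export block that limits glycolysis lowers glucose use and may increase respiration.

If transport is normal, revisit the pH readings, because a more alkaline cytosol retains lactate, and a 0.3 unit change in the gradient can double the equilibrium ratio. Carbon-13 glucose and lactate tracing can then separate reduced production from increased consumption. Until transport is measured, describe the result as lactate accumulation consistent with reduced export.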